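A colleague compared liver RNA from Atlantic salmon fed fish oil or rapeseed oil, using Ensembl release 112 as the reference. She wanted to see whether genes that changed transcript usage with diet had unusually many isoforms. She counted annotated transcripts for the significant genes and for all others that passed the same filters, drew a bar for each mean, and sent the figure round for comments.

The background is well chosen, but the bars treat every count as exact. This salmon release has an apparently technical ceiling of ten transcripts, so a gene listed with ten may have more. Please tabulate the entire annotation to see the cutoff. Then show the percentage of each group at ten, and restrict both bars to genes below it, saying so in the legend. That restriction is no proven cure for bias, so also check whether an expression-stratified permutation Wilcoxon test reaches the same conclusion with those genes omitted and with them tied highest.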